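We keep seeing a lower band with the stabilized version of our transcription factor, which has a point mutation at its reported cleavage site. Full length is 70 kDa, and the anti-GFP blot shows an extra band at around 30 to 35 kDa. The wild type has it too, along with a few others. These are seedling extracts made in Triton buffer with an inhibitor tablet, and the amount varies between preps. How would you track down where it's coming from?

I'd first test whether it forms during extraction. GFP is about 27 kDa and resists proteolysis, so your band is probably GFP plus a short stub, and the variation between preps suggests clipping in the tube.

Split one batch of frozen seedling powder three ways. Put one portion straight into hot SDS sample buffer or TCA/acetone, extract one as usual, and leave the third in Triton buffer for 30 minutes at room temperature. Run untransformed seedlings to exclude antibody cross-reaction, and free GFP for size. If the band fades with direct denaturation and grows on standing, switch to denaturing extraction. For native work, keep it cold and quick, and add fresh 1 mM PMSF, 10 µM E-64, 1 µM pepstatin and, if compatible, 5 mM EDTA.

If it persists, it probably forms in the plant, most often through turnover that leaves the GFP core, or clipping at the linker. Changing the linker or moving the tag helps distinguish those. With C-terminal GFP, also check for an internal methionine that could start a product that size.

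Calculate the GFP fragment expected from the reported site, too. If it isn't 30 to 35 kDa, this band is no evidence that your mutation failed. If it matches, consider residual or nearby cleavage, and map the end by GFP pulldown and mass spectrometry before making more mutants.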